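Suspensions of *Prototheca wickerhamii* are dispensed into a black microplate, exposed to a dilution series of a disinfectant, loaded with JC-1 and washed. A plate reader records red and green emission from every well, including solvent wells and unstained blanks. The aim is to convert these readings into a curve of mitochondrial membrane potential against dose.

Potential concentrates JC-1 in mitochondria, where green monomers form red aggregates. Blank-corrected R = red/green therefore depends on potential, but also on uptake, efflux and aggregation. It follows that R gives direction only if known depolarization lowers it. Limited cytometry evidence shows that the uncoupler CCCP can instead raise R in this alga, and changing detectors guarantees nothing. So add CCCP wells and compute R(CCCP)/R(solvent). Unless this is clearly below 1, a climbing curve suggests only possible mitochondrial disturbance, direction unknown. If it passes, confirm direction with another uncoupler-checked probe.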